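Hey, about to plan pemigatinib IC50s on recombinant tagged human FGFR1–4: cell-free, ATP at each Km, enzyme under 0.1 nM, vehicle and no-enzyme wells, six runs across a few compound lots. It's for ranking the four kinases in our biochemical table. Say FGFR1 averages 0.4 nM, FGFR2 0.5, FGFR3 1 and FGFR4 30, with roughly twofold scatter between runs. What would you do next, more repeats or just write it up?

If this table proved wrong despite clean vehicle and no-enzyme wells, the cause would be something those wells cannot see. One candidate is enzyme titration, which puts a floor under very low IC50s. With enzyme below 0.1 nM, however, its contribution is under about 0.05 nM, too small to alter even the 0.4 nM result appreciably.

Another is that tagged recombinant kinases might behave differently from native receptors. Construct boundaries, phosphorylation state and cellular ATP can all shift potency. Erasing the FGFR4 gap would require a 30- to 75-fold bias specific to one kinase, which is implausible for a tag. The table also claims only biochemical potency, and ATP at each Km makes that comparison fair, with each IC50 about twice the Ki for this competitive inhibitor.

The remaining danger is overreading the order at the top. Taking twofold scatter as the standard deviation, six runs give each geometric mean a 95% interval of roughly twofold either way. FGFR1 and FGFR2 are therefore indistinguishable, and FGFR3's slightly weaker value is borderline, while FGFR4 is far outside the noise. Resolving 0.4 from 0.5 nM would take dozens of runs or more, for a difference small enough to depend on the construct.

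The next step is to write it up. Report geometric means with confidence intervals, constructs and ATP concentrations, and describe FGFR1–3 as similarly potently inhibited at about 0.4–1 nM, with FGFR4 roughly 30- to 75-fold less sensitive. More repeats are unnecessary for that conclusion.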